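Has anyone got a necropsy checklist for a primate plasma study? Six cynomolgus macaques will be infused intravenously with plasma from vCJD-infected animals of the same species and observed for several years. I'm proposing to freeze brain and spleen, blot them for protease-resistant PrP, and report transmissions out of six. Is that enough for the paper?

You need the spinal cord, fixed tissue and clinical records as well. Across mice and macaques given such products, blots miss over half of the neurologically affected animals, at least some of which contain prions. My checklist would be this:

- Enrol equally old controls infused with uninfected cynomolgus plasma, and track hand clumsiness and limb and tail weakness.
- Save brain with brainstem, spleen, and cervical, thoracic and lumbar cord with dorsal roots, both fixed and frozen, even from healthy animals.
- Do PrP immunohistochemistry on all of them, running positive and aged negative cord alongside.
- Above all, get blinded histology, because most macaques with spinal disease don't stain either. Look for bilateral necrosis-like damage in brainstem and lower cervical cord, and grade spongiform change and vacuoles by region and level against controls.
- Regard unexplained signs or lesions without abnormal PrP as suspected cases, even with negative PMCA or RT-QuIC. Eliminate other causes and bioassay some, using this checklist again.

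Publish your count out of six both with and without spinal-only, symptom-free and suspected animals.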